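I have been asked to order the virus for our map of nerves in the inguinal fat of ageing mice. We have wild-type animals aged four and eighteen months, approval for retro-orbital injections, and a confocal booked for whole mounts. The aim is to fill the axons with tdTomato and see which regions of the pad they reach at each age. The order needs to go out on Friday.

Ordinarily I would pick AAV9-hSyn1 to keep adipocytes dark, but given systemically it can miss this depot's TH-positive and CGRP-positive axons. Their endogenous synapsin is no guarantee, and staining for the reporter is unlikely to help. I will order AAV9-EF1α instead, which reaches both classes with less background than CAG, inject 1e12 vector genomes per mouse, and wait four weeks. Counterstaining will supply axon identity. Since other labs report mixed results, I will first check what fraction of each stained class carries tdTomato at both ages.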